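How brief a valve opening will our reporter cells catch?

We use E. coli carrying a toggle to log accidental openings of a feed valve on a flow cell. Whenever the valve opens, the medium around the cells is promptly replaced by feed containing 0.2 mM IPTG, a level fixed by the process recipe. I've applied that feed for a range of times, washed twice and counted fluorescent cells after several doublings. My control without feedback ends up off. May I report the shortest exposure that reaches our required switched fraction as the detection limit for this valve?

Yes, your time series answers that question. Testing a single concentration causes trouble when you claim the fastest response a switch can achieve, because a stronger dose may be remembered after a much shorter exposure. Your valve always delivers 0.2 mM, and that is what you tested. Faster switching at some higher level would not help catch an opening.

Take the shortest duration that consistently meets your criterion across replicates. Report it as the limit at 0.2 mM IPTG, giving the switched fraction and how long after washout you measured it.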